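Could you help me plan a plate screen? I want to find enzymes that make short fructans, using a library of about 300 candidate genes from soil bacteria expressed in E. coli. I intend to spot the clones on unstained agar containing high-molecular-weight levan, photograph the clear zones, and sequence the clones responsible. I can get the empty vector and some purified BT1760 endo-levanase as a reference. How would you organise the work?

Above all, record cloudy halos as well as clear zones, and discard neither before testing the agar for products. On levan of roughly 5 MDa, BL21(DE3) expressing BT1760 without its signal peptide can give a wide turbid halo, probably through partial digestion. The concentrated purified enzyme gives a clear centre with a turbid border, so your reference spot could teach you to overlook active clones. Your soil enzymes may look different, which makes a pilot worthwhile.

1. Make LB agar with 5 g/L levan, dialysed to remove small sugars. Add antibiotic and, if the vector needs it, 0.5 mM IPTG. Pour some plates without levan too.
2. On both media, spot enzyme dilutions, buffer, heat-inactivated enzyme, several expressing clones and empty-vector cells. Watch for two days.
3. Cut plugs from each kind of zone, its border, distant agar and the control, and melt them at 100°C.
4. Load 0.5 µL of each on a silica thin-layer chromatography (TLC) plate alongside levan, fructose, sucrose, 1-kestose and nystose.
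5. Develop twice in chloroform, methanol and water (90:65:15 by volume) in a fume hood. Dip in water-saturated butanol containing 3% urea and 1 M phosphoric acid, and heat at 120°C for 10 minutes.
6. Adopt turbidity as a screening sign if it requires both active enzyme and levan and coincides with oligosaccharides. Otherwise, screen the library by TLC or a reducing-sugar assay.
7. For the full plate screen, spot 5 µL of each overnight culture, with an empty-vector control and about 20 µg of reference enzyme in 5 µL. Incubate overnight at room temperature, log the two appearances separately, and repeat steps 3 to 5 for all candidates.

Uncut levan stays at the origin. Fructose alone suggests exo-cleavage, though prolonged endo-digestion also releases it. Sequence the clones whose plugs show an oligosaccharide ladder that distant and control agar lack.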